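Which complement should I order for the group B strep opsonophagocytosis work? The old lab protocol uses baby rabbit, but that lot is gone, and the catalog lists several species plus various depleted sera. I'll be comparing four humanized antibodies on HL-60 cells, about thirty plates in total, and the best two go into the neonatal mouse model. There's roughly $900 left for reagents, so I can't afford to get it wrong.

Order baby rabbit complement again, from 3 to 4 week old animals, frozen and all from one lot. It is the standard for group B strep killing assays with HL-60 cells, works with human IgG and keeps your old protocol usable. Pel-Freez is a common source.

At 10 to 12.5% in an 80 µL reaction, you need about 1 mL per plate, so 50 mL covers thirty plates plus setup and repeats. Scale that to your well volume. It should fit your budget, but get a quote including dry ice shipping.

Lots vary, so ask for small samples of two or three, with the bulk reserved, and test them on your own strains:

- Compare active and heat-inactivated complement (56°C for 30 minutes) with cells but no antibody. Aim for less than about 25 to 30% nonspecific killing.
- Titrate a known positive antibody or serum, and choose the lot giving a full curve with strong maximum killing.
- If background is high, try 5 to 8% complement or absorb it with your strain on ice before rejecting the lot.

Thaw the bulk once in cold water, make single-use aliquots on ice and store them at minus 80°C. Put a reference antibody on every plate, because HL-60 differentiation varies between batches.

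The other catalog options suit different jobs:

- Human complement depleted of IgG and IgM is better for judging clinical promise if your antibodies have Fc changes designed to enhance human complement activation, though it can overstate their advantage in mice. It is expensive, so buy only enough for a confirmation plate or two.
- Sera depleted of C1q, C3 or other components are for mechanism studies, and you don't need them to rank antibodies.
- Mouse complement loses activity easily, but 2.5% serum can support uptake by human neutrophils, and antibody activity can differ with complement species. If your colony can spare fresh serum, try all four antibodies on one uptake plate with a heat-inactivated control before choosing. It may not carry over to HL-60 cells, group B strep or neonates, so include your positive antibody and treat it as a cross-check.
- Adult rabbit serum tends to give more background.

Use the mouse challenge strain for the comparison, and choose your two on both potency and maximum killing across three independent runs.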